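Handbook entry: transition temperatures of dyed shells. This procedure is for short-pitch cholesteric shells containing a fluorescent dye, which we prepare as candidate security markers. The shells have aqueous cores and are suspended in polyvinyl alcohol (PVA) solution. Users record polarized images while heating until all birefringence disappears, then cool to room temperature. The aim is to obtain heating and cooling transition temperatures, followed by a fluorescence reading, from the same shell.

1. Select PVA that is at least 98% hydrolyzed, because this measurement crosses clearing. At 5 wt%, ordinary 80–89% grades can let shells burst seconds after order returns.
2. Dissolve it at 90–95 °C to 5 wt%, and use it inside and outside, since both interfaces need protection.
3. Locate transitions by birefringence, because this grade largely suppresses the anchoring change that otherwise precedes clearing.
4. Count whole shells in an aliquot before heating and after cooling. The evidence for survival is qualitative, and dyed mixtures may behave differently.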